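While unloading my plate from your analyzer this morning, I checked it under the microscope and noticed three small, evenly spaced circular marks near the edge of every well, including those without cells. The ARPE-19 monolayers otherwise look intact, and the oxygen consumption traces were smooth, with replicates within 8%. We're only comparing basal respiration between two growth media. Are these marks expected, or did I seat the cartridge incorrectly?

Those marks are expected, and they don't mean you seated the cartridge incorrectly. Seahorse XF cell culture plates have three small raised posts molded into the bottom of each well. They act as stops for the sensor probe, setting the height of the tiny chamber formed during each measurement and keeping the probe off the monolayer. That is why they are evenly spaced and also appear in wells without cells. You can see the same pattern in an unused plate.

Your intact monolayers, smooth traces and replicates within 8% all point to a good run. A badly seated cartridge would be more likely to cause a loading error or erratic readings. A few missing cells directly over the posts are also normal, so there is no reason to exclude wells or repeat the plate.

Go ahead with your comparison, using the last stable baseline readings. If you injected rotenone and antimycin A, subtract the remaining rate to obtain basal mitochondrial respiration. Otherwise, report it as total basal oxygen consumption. Because growth media can change ARPE-19 density and cell size, normalize to cell count if you can, and use independent cultures as your replicates. If you count nuclei by imaging, use the same central field in each well so the software doesn't pick up the posts.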